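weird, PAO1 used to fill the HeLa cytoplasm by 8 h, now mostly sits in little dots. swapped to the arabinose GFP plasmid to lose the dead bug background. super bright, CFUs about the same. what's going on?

My best bet is that inducing GFP with arabinose is dampening type III secretion. PAO1 needs the T3SS to spread through the cytoplasm, and bacteria without it stay in vacuoles that look like little dots. They remain viable there, so brightness and similar CFUs don't rule this out.

Switch PAO1 to a T3SS-promoter GFP reporter, such as PexoS-GFP. It needs no inducer and labels cytoplasmic bacteria well, but undercounts vacuolar ones, so describe your results as applying to T3SS-expressing bacteria. Keep arabinose for T3SS-null strains such as an exsA mutant, which can't turn that reporter on. Induce those only after killing the extracellular bacteria, since bacteria induced beforehand can stay green after they die.

The other good possibility is that you're seeing a different population. If your old GFP was driven by a T3SS promoter, it favored cytoplasmic bacteria, whereas arabinose also reveals vacuolar ones that were always there. Bright dots can also hide a dimmer cytoplasmic signal, so turn off autoscaling. Less likely, the plasmid itself is a burden or you picked a defective transformant.

To separate these, infect side by side with the old strain and the new one uninduced and induced. Add an exsA mutant as a vacuolar control if you have one. Fix at 8 h and use inside/outside staining with an anti-Pseudomonas antibody so detection doesn't depend on GFP. If only the induced bacteria are stuck, it's induction. If both strains look alike by antibody, it's the reporter. If the new strain is stuck even uninduced, test fresh transformants and empty vector. For a quick clue today, check your existing images, since less HeLa rounding suggests less effector delivery, though normal rounding or cell death doesn't clear the label.

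Also check that the new plasmid doesn't confer resistance to your killing antibiotic. If it carries gentamicin resistance, use amikacin at about 200 µg/mL. If you need inducible GFP in PAO1, you could titrate arabinose from about 0.02 to 1%, induce for just the last 1 to 2 h, or move the cassette to single copy with mini-Tn7. None is an established fix, so first confirm that both spread and EGTA-triggered secretion are preserved.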